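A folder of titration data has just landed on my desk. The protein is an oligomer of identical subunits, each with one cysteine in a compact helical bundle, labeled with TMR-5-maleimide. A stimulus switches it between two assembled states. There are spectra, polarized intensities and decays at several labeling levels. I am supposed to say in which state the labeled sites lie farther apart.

Rhodamines must be free to align, as well as close, before they can stack. On such short tethers, they may pair better in a loose bundle than in a tight one. I therefore cannot call the state with more 520 nm absorbance the more compact one.

Energy migration between the dyes gives me a better handle, because it lowers anisotropy without requiring stacking. I will pick a sparse series, at 0.05–0.1 dye per subunit, and a heavy one, at 0.4–0.6. For n subunits and labeling fraction p, C(n,k)p^k(1−p)^(n−k) gives the share with k dyes. I want labeled oligomers to hold mostly one and mostly several, respectively.

Next I compute r = (IVV − G·IVH)/(IVV + 2G·IVH), using G = IHV/IHH. The state where heavy r climbs toward sparse r has the wider spacing. I will trust that only if sparse r holds steady and mean lifetimes are unchanged throughout, ruling out altered dye motion and quenching.

Support for reversed stacking is narrow, so I will check the band against known states and use it simply to tell them apart.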